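Can two kinds of molecule give four bands? When PCR copies long and short versions of a transcript together, strands of unequal length pair into looped hybrids. These can run as two extra bands on a gel and be mistaken for new transcripts. Whenever handling generates new forms, a sample looks more varied than it is.

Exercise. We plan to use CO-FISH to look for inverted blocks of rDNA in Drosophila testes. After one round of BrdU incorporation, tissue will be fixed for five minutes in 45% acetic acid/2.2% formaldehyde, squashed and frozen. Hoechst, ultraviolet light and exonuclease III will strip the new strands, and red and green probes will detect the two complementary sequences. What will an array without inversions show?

Solution. Ideally it shows one red sister and one green. But the DNA meets a reactive solution before its strands are identified, so some probe targets may, like the extra bands, originate in the procedure. The mechanism is different: acid probably introduces breaks that admit exonuclease to the old strands too. Both colors could then appear on one sister, making a uniform array seem to contain inversions.

The 45% fixative can cause signal independent of BrdU within those five minutes. Replace it with 13% acetic acid/4% formaldehyde for the same time, using 130 µL glacial acid, 250 µL 16% formaldehyde and 620 µL water. Interpret mixed colors only once identically processed testes without BrdU give essentially no signal.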